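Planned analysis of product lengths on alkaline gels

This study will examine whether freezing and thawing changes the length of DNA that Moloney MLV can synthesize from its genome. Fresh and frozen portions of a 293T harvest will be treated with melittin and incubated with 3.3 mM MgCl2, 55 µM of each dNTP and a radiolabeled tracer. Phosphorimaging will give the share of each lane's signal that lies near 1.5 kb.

Supplement every labeling reaction with 6.7 mM CTP or ATP, plus 40–80 µM IP6. Ribonucleotides are easily overlooked because the enzyme builds DNA from dNTPs, but omitting them leaves the 1.5 kb region almost empty even for fresh virus, concealing any damage from freezing. Stabilizing the cores with GTP, UTP or more IP6 does not make up the deficit. Use the same supplement for both portions, and compare lane profiles only on gels where the fresh sample shows clear long products.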